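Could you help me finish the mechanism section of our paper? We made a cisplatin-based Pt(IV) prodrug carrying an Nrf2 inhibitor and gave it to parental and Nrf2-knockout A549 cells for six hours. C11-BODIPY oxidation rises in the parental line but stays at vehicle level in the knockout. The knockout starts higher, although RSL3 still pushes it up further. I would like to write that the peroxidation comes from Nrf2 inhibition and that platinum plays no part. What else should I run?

The usual approach is to delete the target and read a lost response as proof of mechanism. That assumes both lines receive the same active drug. Your compound must be reduced to release either payload, and Nrf2 loss can lower SLC7A11, restricting cystine import and potentially slowing reduction. The higher baseline fits either explanation, and RSL3 only excludes an assay ceiling.

1. Give both lines vehicle, prodrug, free cisplatin, free inhibitor, and cisplatin plus inhibitor at matched doses. Cisplatin bypasses reduction, which ligand-free Pt(IV) cannot do. Sample beyond six hours too, since activation may just be delayed.
2. For context, measure absolute glutathione in treated and untreated cells of each line, calculating depletion as 1 − treated/vehicle. Show peroxidation baselines beside fold changes. Glutathione levels neither establish nor exclude poor activation, because protein cysteines can do the reducing.
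3. Put most of your effort into comparing uptake and release, because this decides the question. Total cellular platinum gives uptake. For release, measure intact prodrug and freed inhibitor by LC-MS, or divide DNA-bound platinum by total cellular platinum.
4. Add Nrf2-overexpressing cells to test the target without starving activation. A smaller but persistent response suggests partial dependence.

If cisplatin works in the knockout while the prodrug fails, suspect uptake or activation. Similar uptake with lower release indicates impaired activation. If both are comparable, your lost response supports Nrf2 dependence, given the headroom you have shown. Even then, an inhibitor that lowers Nrf2 targets without raising peroxidation by itself is best described as a possible platinum sensitizer.

Impaired activation remains an inference until you measure it, and labs disagree about whether Pt(IV) drugs need glutathione. Check yours by treating parental cells with buthionine sulfoximine and repeating step 3. For now, write only that the response is absent in the knockout.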